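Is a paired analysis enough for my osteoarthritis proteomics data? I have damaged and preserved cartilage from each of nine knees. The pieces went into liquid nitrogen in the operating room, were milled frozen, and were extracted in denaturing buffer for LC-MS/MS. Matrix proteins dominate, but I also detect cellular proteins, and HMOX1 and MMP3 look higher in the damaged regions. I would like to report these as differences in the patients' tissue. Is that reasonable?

Intensities like yours reflect what the tissue contained, plus whatever changed before its cells stopped working. When chondrocytes are released alive by overnight enzyme digestion, that interval is long, and isolation itself raises HMOX1 and MMP3. People who need isolated cells for native protein measurements should therefore fix the cartilage beforehand in 0.1% paraformaldehyde for 2 hours at 4°C.

Your pieces were frozen at surgery and went from powder into denaturant. The cells never lived through an isolation, so that explanation does not apply, and you have no reason to repeat the collection with fixative.

Go ahead with the standard analysis. Normalize, take log2 intensities, and subtract preserved from damaged within each knee. Run a paired test for each adequately detected protein and apply the Benjamini-Hochberg correction. Reasonable cutoffs are a 1.5-fold change and an adjusted P below 0.05. If your two proteins pass, report them as more abundant in damaged cartilage. Describe them as whole-tissue measurements, since your extracts include both cells and matrix.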